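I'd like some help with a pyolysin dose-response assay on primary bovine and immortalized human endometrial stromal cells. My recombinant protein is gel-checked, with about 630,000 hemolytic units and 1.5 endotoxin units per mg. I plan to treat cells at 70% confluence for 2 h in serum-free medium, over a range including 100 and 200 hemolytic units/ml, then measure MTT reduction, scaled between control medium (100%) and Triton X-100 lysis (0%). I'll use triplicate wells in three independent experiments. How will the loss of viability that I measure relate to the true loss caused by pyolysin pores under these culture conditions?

My first question is whether anything besides pyolysin could harm these cells. At 200 hemolytic units/ml, I calculate about 0.32 µg/ml of protein, carrying roughly 0.0005 endotoxin units/ml. That is orders of magnitude too little to affect viability in two hours.

Next I consider the medium. Serum withdrawal can stress cells, but two hours is brief, and a matching serum-free control absorbs the effect. It also removes serum cholesterol and antibodies that could neutralize the protein, so the potency applies to these particular conditions.

Finally, MTT measures reducing activity, so injured cells that later reseal could be counted as lost, while freshly permeabilized cells could retain some activity. To distort the curve substantially, either group would have to be a large share of the well. Pyolysin's large pores rapidly drain the metabolites needed for MTT reduction, and Triton supplies a matching zero, so I expect only modest discrepancies, mostly at partly lytic doses.

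I therefore expect your measured loss to track the true pore-mediated loss closely in both cell types, with no major bias in either direction. I would run it as planned, scaling each cell type to its own controls.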